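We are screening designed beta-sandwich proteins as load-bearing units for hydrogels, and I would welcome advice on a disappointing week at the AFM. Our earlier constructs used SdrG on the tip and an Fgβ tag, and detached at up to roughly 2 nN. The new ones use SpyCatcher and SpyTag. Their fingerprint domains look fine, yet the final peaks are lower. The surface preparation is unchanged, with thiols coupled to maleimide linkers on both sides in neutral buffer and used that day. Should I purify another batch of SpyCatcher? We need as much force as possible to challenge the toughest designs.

Lower final peaks can arise with perfectly good SpyCatcher, because detachment reports the weakest link, and a maleimide anchor's strength depends on its past. The adduct starts with a closed succinimide ring. Stretching promotes hydrolysis of the ring, leaving a tougher linkage. Your SdrG tips were loaded over and over, so they probably accumulated toughened anchors. Each covalent tether gets just one pull, and its anchors are likely to fail while still closed.

Another purification would leave that unchanged. The explanation is not proven, however, and your constructs also differ, so I would proceed in this order.

First, sketch the whole tether and note the hydrolysis and loading history of each adduct. Both of your ends are untreated, so fixing only the tip could leave the surface limiting you.

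Second, reanalyze your curves, accepting only single molecules with the right fingerprint. Multiply retraction speed by the slope of force versus piezo displacement just before rupture to get the loading rate. At matching rates, compare medians and upper percentiles, since maxima favor the larger dataset. This gives the size of your drop, for which no general value exists.

Third, split one SpyTag construct between two preparations. Leave one untreated, and give the other's tip and surface a mildly alkaline soak after conjugation. Confirm that the proteins still unfold normally. Higher detachment forces point to the closed rings, while unchanged forces suggest unfinished hydrolysis or a different weak link.

Fourth, choose the screening format. For maximum force, I would return to Fgβ/SdrG. If covalent capture is essential, validate the soak, a pre-stretch below rupture force, or maleimide-free attachment on both sides. Untreated covalent tethers should need no stiffer levers or wider range.

Finally, describe any design that never unfolds as stable only to the load it actually experienced.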